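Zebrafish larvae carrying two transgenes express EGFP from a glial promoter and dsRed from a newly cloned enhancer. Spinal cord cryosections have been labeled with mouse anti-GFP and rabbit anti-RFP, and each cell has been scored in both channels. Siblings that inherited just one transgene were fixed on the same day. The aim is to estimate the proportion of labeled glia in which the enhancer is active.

An immunostain reports wherever an antibody binds, and some rabbit anti-RFP antibodies bind EGFP as well as dsRed. A green glial cell therefore has two routes to a red score.

Let p be the proportion that really express dsRed, and assume all of these are detected. Of the remaining 1 − p, a fraction c score red anyway. Adding the routes gives the observed overlap, f = p + (1 − p)c. Rearranging gives

p = (f − c)/(1 − c).

Reporting f directly thus assumes that c is zero. Red-only cells appear nowhere in this equation and cannot support that assumption.

Measure c as the fraction of green cells scored red in EGFP-only siblings of comparable brightness, using the full antibody mix and identical imaging. Use dsRed-only siblings to check detection.

As c approaches one, f approaches one whatever the enhancer does, and the correction becomes unstable. You must then restain with antibodies that pass both controls. The evidence for this cross-reaction is qualitative and concerns one antibody in cultured cells, so let the siblings show whether it affects your fish.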